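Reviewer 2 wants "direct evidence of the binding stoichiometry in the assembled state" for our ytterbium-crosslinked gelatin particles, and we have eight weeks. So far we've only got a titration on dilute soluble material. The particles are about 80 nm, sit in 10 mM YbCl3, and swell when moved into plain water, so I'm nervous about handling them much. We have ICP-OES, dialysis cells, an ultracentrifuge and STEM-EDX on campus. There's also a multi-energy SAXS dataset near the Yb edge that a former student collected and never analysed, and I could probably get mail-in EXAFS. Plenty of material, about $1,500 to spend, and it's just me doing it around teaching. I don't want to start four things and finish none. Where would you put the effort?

I'd put the effort into equilibrium dialysis with ICP-OES. It measures Yb uptake by intact particles without taking them out of 10 mM YbCl3.

Concentrate them enough to beat that background. At roughly one Yb per three carboxylates, 30 mg/mL gelatin should bind about another 10 mM. Dialyse three preparations against their usual medium at the same pH, sampling at 48 and 72 hours to confirm equilibrium, and include a particle-free cell. Digest weighed aliquots from both sides in nitric acid and subtract. Measure the final gelatin concentration by outsourced amino acid analysis, which also gives Asp and Glu (including their amides). Report Yb per gram and per estimated carboxylate, noting that this includes loosely associated ions, and confirm that particle size is unchanged.

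If concentrating causes clumping, ultracentrifuge the original suspension instead. Analyse the unwashed pellet and supernatant, using wet and dry pellet weights to subtract trapped solution.

Give the SAXS data one afternoon. With absolute calibration, matched backgrounds and a smooth energy dependence, they could provide independent confirmation, so ask the beamline scientist to collaborate. A homogeneous sphere fit counts any YbCl3 accumulated inside as bound, even after background subtraction. Include a separate salt phase alongside Yb-gelatin and water, and take the bound ratio from the gelatin phase alone. Scattering cannot fix that split uniquely, so keep dialysis as your main evidence. Skip EXAFS, which reports local coordination, and STEM-EDX, where drying deposits free salt.

Allow two weeks for a pilot, three for replicates and the rest for writing and slippage.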